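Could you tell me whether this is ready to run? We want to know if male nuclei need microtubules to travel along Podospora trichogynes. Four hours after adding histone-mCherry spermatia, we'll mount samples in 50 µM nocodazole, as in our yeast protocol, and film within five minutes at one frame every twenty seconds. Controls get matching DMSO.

Your dose comes from one organism and is being asked to give a verdict on another. Thresholds vary, and a target pushed too gently can look entirely indifferent. The membrane-linking complex CORVET, for instance, can seem dead on vesicles made for its relative HOPS, partly because it needs far more of one lipid.

Here, microtubules could survive and carry nuclei, and you would wrongly call migration microtubule-independent. Podospora bundles can withstand even 175 µM, with immediate clearance taking about 350 µM. The reason is unknown and reports are mixed, so check first. Mount tubulin-GFP trichogynes in roughly twofold steps from 30 to 350 µM, using a 33 mM stock and matched DMSO. Adopt the lowest dose that clears bundles within your five minutes.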